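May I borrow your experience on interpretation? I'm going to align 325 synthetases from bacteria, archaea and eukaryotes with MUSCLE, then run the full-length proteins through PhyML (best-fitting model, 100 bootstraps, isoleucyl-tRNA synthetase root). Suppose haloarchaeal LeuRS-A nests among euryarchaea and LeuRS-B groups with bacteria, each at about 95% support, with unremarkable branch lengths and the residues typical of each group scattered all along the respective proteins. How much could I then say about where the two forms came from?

Each processing step could contribute something besides its intended effect. The isoleucyl-tRNA synthetase root introduces a distant branch that can attract rapidly evolving sequences. Moving an archaeal protein into the bacterial group would require substantial distortion, however, and ordinary branch lengths give little reason to suspect it. Shared halophilic composition would, if anything, draw A and B together.

Using full-length proteins also forces one history onto every segment, so a recombined domain or a misaligned block could dictate the placement. This deserves thought because the editing domain occupies different positions in bacterial and archaeal LeuRS. Either problem would concentrate the supporting residues in particular regions, whereas here they run throughout each protein.

Such a tree would therefore support separate origins with good confidence. LeuRS-A would be the native euryarchaeal form, consistent with vertical inheritance, and LeuRS-B would have been acquired horizontally from a bacterial source, essentially as a whole gene. Duplication within haloarchaea would not explain the pattern, and ancient paralogy would require many independent losses. Naming the donor would need supported nesting within a particular bacterial group, while the timing and number of transfers would depend on B's distribution and branching among haloarchaea.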